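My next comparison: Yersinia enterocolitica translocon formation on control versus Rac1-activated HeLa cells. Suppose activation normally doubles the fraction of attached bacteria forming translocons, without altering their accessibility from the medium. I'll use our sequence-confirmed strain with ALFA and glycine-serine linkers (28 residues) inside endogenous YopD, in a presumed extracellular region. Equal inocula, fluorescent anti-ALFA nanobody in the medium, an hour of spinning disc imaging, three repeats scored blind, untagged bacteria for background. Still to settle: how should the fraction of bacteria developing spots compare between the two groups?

If this comparison failed despite clean controls, the likeliest unseen step would be the behaviour of tagged YopD. Sequencing confirms the insertion, and untagged bacteria establish background, but neither shows that the protein is secreted and assembles with YopB into a working pore. A severe defect, or a buried epitope, would leave both groups nearly dark. Secreted but nonfunctional YopD could conceivably produce spots unrelated to pores.

The design makes these outcomes less likely than usable labelling. ALFA is small, flexible linkers reduce strain, expression is endogenous, and the site is intended to avoid membrane-spanning segments, although its topology is only presumed. More importantly, the same strain infects both groups. A moderate loss of assembly efficiency would lower both fractions and largely preserve their ratio. Erasing the difference would require near-complete failure, which would be conspicuous, or spots that form independently of the host response, which is less plausible for contact-triggered secretion. Comparing cell rounding or effector delivery with the parental strain would cheaply support calling the spots functional translocons.

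Rac1 could also change attachment, so equal inocula need not give equal numbers of bound bacteria. Scoring spots per attached bacterium, including those subsequently internalized, removes that concern. Accessibility is unchanged by assumption, and continuous labelling should catch spots before uptake.

The fraction of attached bacteria developing spots should therefore be roughly twice as high on Rac1-activated cells as on control cells, with untagged bacteria near background. The absolute fractions are less certain than the ratio.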